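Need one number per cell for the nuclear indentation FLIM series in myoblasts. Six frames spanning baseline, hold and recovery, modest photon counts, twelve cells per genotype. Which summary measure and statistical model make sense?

Use the change in mean lifetime from baseline to hold, in a nuclear envelope region defined the same way for every cell. Sum the photons across pixels and frames within each phase, then estimate one lifetime per phase. With six noisy frames, peak responses are biased upwards and recovery constants are poorly constrained.

I'd take the intensity-weighted mean from a reconvolution fit. Below roughly 10,000 photons per phase, background-corrected mean arrival time or a phasor estimate is steadier than a free biexponential.

Fit a linear model with change as the outcome, genotype as the predictor, baseline lifetime as a covariate and experimental day as a block. Add a random intercept for dish if cells share dishes. In R, that is `delta ~ genotype + baseline + day + (1 | dish)`, using lmerTest with Kenward-Roger degrees of freedom. If the fit is unstable and two genotypes were run side by side, a paired t-test on daily means is a sound fallback. With only one dish per genotype, treat the comparison as descriptive.

Report the genotype difference in picoseconds with its 95% confidence interval, and plot every cell coloured by day. Twelve cells each gives 80% power for about 1.2 standard deviations at best. Check indentation depth too, because softer nuclei deform further at the same force.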